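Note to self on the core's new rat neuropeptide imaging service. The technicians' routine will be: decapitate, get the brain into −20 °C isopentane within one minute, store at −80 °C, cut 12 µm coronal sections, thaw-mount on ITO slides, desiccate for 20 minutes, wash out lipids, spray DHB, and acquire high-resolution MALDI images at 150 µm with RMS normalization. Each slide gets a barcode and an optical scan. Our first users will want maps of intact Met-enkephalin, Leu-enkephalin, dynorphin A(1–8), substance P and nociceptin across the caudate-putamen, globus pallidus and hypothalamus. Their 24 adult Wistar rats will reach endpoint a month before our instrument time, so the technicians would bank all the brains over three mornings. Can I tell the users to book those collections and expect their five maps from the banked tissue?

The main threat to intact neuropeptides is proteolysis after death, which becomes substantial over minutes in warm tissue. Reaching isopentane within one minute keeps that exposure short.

The clock does not stop at immersion, however. A whole rat brain takes further time to freeze through at −20 °C, and its enzymes survive to meet the peptides again at thaw-mounting. For a map, it matters whether any loss is equal everywhere. Peptidase activity differs among regions, so degradation could change the pattern itself, which RMS normalization cannot undo.

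This establishes only that distortion is possible, since the cleavage rates are not given. Its severity is an empirical matter, and the experimental evidence so far is thin. Promptly frozen tissue commonly gives a half or less of the intact signal of heat-stabilized tissue for many peptides. Enkephalins in the caudate-putamen suffer badly, and nociceptin may not appear at all. The direction is more certain than the size for any one target.

The users should therefore not expect five maps from tissue banked as written. Collections should be booked around a conductive stabilizer, with each fresh brain heated at 95 °C, starting within one minute, before freezing and storage at −80 °C. The slight compression is acceptable at 150 µm. A small advance comparison with unheated brains should confirm that nociceptin appears and that the ratio of dynorphin A(2–8) to dynorphin A(1–8) falls before the 24 rats are committed.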